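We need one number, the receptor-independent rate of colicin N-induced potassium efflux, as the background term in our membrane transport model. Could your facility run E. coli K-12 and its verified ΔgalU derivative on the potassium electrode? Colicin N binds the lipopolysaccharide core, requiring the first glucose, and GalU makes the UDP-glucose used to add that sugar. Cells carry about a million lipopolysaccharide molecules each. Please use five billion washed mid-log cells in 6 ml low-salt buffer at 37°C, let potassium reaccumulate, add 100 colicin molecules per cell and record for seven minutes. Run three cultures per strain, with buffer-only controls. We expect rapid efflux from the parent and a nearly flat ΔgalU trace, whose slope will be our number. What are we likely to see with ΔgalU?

The ΔgalU slope equals the receptor-independent rate only if the cells retain potassium, the toxin can still enter, and essentially no receptor remains.

Reaccumulation will show whether the cells are energised, buffer-only traces will measure spontaneous leakage, and the parent will confirm toxin activity. Entry also needs OmpF, which can decline when the core is truncated, so this matters for whichever mutant supplies the number.

The absence of receptor is less secure. Verification establishes that galU is gone, but GalU only supplies the sugar donor. The enzyme that attaches the first glucose, WaaG, remains intact and can use UDP-glucose from any source. K-12 also carries GalF, a GalU paralogue with weak activity in the same reaction. A small supply could therefore glucosylate some cores even in a mutant that looks thoroughly deep rough.

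The question is how much would matter. With a million lipopolysaccharide molecules per cell, 1% glucosylation leaves 10,000 receptors, or 100 for every colicin added. Even 0.1% leaves a tenfold excess, and receptors only fall to the number of toxin molecules at 0.01%. A loss that looks complete on a gel could thus leave ample binding sites.

Fewer sites would probably slow capture, by an amount that depends on affinity and on the subsequent entry steps. However, the suspension is dense, at about 800 million cells per ml, and one open colicin channel can pass enough ions to drain much of a cell's potassium within minutes. Only about one in a hundred added molecules need succeed to give a large signal within seven minutes.

The ΔgalU trace may therefore show clear efflux, probably delayed or slower than the parent's, although its size cannot be predicted without knowing the residual glucosylation. Even a shallow slope could be mostly receptor-dependent, and neither replicates nor buffer controls would reveal this.

The background term should instead come from a verified ΔwaaG strain, which cannot attach the first glucose whatever the donor supply. Run it against the parent under the proposed conditions and subtract its own buffer-only slope. Confirm that its outer membrane retains comparable OmpF before using the number, since impaired entry would make the background look too low.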